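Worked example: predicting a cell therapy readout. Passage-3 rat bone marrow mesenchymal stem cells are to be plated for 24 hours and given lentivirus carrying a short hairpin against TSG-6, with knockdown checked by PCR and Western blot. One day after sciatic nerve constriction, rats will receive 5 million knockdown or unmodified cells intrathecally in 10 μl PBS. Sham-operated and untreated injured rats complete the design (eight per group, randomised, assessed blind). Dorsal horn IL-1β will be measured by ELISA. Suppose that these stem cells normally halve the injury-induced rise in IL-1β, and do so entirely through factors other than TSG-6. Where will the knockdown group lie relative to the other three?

Your ELISA responds to dorsal horn IL-1β, so it reports how well the cells suppress inflammation, whichever factor they use. If TSG-6 contributes nothing, the knockdown group can shift only if the procedure changes something else.

Transduction or hairpin expression could weaken the cells, and PCR and Western blot for TSG-6 would not reveal that. However, early-passage mesenchymal stem cells generally retain their viability and immunomodulatory activity after routine lentiviral transduction. Mimicking TSG-6 dependence would require losing a substantial share of their potency, which is unlikely without evident toxicity. A scrambled hairpin control would help you interpret any loss, but its absence doesn't create one.

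Delivery also deserves a thought, because 5 million cells in 10 μl is close to a packed pellet. Check that it passes through the needle with good viability, although any loss should affect both cell groups similarly.

Expect the knockdown group to lie alongside the unmodified-cell group, about halfway between sham and untreated injured rats. If sham were 1 and untreated injury 5, both treated groups would be near 3, despite confirmed TSG-6 knockdown.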